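Hydrophilic interaction chromatography is used to measure the proportions of coat proteins in the gene therapy vector AAV2. At the customary high temperature, the VP1 peak runs into the VP2 peak, inflating VP2 enough to reverse their ranking. A cooler column helps, and mass spectrometry distinguishes the proteins even when they emerge together.

In general, a separation cannot reveal how many species occupy one position. That takes a second, unrelated property.

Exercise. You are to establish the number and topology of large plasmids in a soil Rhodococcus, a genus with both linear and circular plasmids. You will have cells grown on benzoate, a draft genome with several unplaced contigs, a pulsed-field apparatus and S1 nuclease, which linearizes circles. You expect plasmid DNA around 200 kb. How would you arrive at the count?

Solution. Simply counting bands would rely on mobility alone. A linear plasmid migrates with or without S1, but a circle may leave the well only after treatment. If their lengths are close, the linear band absorbs the circle as VP2 absorbs VP1, and the count comes out one short. Whether this isolate has such a pair must be checked. Changing the running conditions cannot be relied on for equal lengths, so use sequence as the second property.

Run both treatments, taking any band common to them as one or more plasmids. Examine the unplaced contigs, especially those with replication genes, and make a unique probe for each candidate replicon. Blot both lanes with their wells. A retained circle should hybridize at the well without S1 and at the band with it.

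A probe that marks the band in both lanes leaves topology open, as some circles enter gels untreated. Digest with a single cutter whose site is distant from the putative ends. Score one full-length product as a circle and two shorter products as a linear plasmid, remembering that one probe may detect only one of the two.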